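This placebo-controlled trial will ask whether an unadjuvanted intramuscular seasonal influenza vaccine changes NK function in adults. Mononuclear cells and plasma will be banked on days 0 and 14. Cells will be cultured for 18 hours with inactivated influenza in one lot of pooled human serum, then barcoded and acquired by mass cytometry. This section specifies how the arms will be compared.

The conventional comparison of CD107a and CD25 can miss an effect, as both respond before vaccination and barely change afterward in fixed serum. Our cellular endpoint will therefore be the change in NK IFN-γ, stratified by cytomegalovirus status. Our antibody endpoint will be the difference in CD107a between day 14 and day 0 plasma on the same baseline cells. Because findings vary among laboratories, both assays will be piloted in several donors, with an IgG-depleted serum control. Each endpoint will then be calculated separately by arm and compared between vaccine and placebo.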